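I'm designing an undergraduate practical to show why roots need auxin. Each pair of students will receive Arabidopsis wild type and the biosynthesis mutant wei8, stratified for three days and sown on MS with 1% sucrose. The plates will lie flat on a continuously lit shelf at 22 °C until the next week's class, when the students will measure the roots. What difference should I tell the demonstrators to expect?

Tell them to expect very little. You are trying to display a requirement under steady, favourable conditions, and much of an organism's biology becomes visible only when something challenges it. Well-fed Syrian hamsters can spend weeks in the cold without hibernating, whereas a gradual food shortage after acclimation draws the ability out.

Your shelf is as uninformative as that well-stocked cage. After seven light days on horizontal plates, wei8 roots are roughly normal in length, and students may decide that making auxin hardly matters.

The conditions that reveal this mutant are known from observation, and their mechanism is unexplained. Give two hours of light to start germination, stand the plates vertically in darkness for three days, and then keep them upright in continuous light for four. Wild type should head downward with orderly tips, while wei8 wanders and shows meristem degeneration, defects usually associated with the wei8 tar2 double mutant. Rehearse once, since the proportion affected isn't well established. Then have students photograph the undisturbed plates and divide each root's vertical descent by its length, with straight downward growth scoring one.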